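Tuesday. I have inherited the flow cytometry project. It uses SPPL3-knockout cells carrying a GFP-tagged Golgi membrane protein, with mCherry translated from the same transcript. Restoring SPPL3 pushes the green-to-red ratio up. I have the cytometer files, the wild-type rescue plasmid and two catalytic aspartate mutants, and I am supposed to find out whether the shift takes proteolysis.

Suppose neither mutant rescues. Would I know the answer? I would not, because those aspartates might also grip the intact reporter and keep it from being degraded. Either mutation could end gripping and cutting together, and the histograms would look the same.

So I need a dead enzyme with both aspartates untouched. I will make several PAL-motif variants and pick one that reaches the Golgi at normal levels but leaves a known substrate uncut.

For each independent run, I will take median green-to-red ratios and calculate R = (mutant − vector)/(wild type − vector), then put an interval around R across runs.

Those ratios say nothing about binding, so I also need GFP pull-downs, scored as SPPL3 per unit of reporter captured.

A PAL value near one would mean cutting is unnecessary. If the aspartate mutants also let go and fail to rescue, I will favor protection at the active site. If all dead variants bind without rescuing, I will favor proteolysis. If they all let go and fail, I cannot decide. That could happen, since PAL has separated these functions in just one pair that I know of.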